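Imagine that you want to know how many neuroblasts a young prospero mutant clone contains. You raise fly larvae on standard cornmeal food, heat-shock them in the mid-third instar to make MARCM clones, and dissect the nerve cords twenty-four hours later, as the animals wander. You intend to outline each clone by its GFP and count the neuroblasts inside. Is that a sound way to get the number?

Yes, it is. Think about when a green outline does mislead us with these tumors. It happens when late-induced clones sit for about a week in larvae that sterol-free food has kept from pupariating. The neuroblasts come to look quiescent, and many lose GFP although they still stain for Miranda. Someone counting green cells can then mistake a stalled tumor for a disappearing one.

Now look at our timetable. These clones are one day old, and the larvae are developing on schedule. There has been no prolonged larval life, and we are not trying to explain a decline after a long wait. We are using MARCM in the ordinary way, to see recently made clones.

So take a confocal stack through each cord and pick out well-separated GFP-positive clones. Count the neuroblasts within each outline, taking care not to score a cell twice in neighboring sections. Keep track of which animal each clone came from, and report the distribution of neuroblasts per clone at twenty-four hours.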